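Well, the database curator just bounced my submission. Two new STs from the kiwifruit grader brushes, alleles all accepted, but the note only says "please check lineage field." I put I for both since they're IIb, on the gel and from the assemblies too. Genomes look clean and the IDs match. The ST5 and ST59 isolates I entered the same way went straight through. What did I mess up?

Most likely you inferred lineage from serogroup, and these two aren't lineage I. IIb usually means lineage I, as it does for ST5 and ST59, but some lineage III isolates, and possibly IV, carry the ORF2819 marker and give the same pattern. The gel and the assembly call read the same markers, so their agreement doesn't confirm lineage.

You can settle it with the data you have:

- Look up the closest profiles in BIGSdb-Lm and see which lineages share your alleles. That may be what the curator noticed.
- Build a tree from the seven concatenated loci with your ST5 and ST59, plus F2365 (I), EGD-e (II), HCC23 (III) and FSL J1-208 (IV). Add a few more lineage III references, since that group is diverse.
- If placement is unclear or the loci disagree, use a core genome tree, which is less easily misled by recombination at one gene.

If they group with III or IV, correct the lineage, keep IIb as the serogroup, and resubmit with a note on how you assigned each. If they sit firmly in lineage I, send the curator the tree and ask whether the concern is the assignment or the entry format.

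It's also worth checking any other unusual STs in your records whose lineage came from serogroup alone.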